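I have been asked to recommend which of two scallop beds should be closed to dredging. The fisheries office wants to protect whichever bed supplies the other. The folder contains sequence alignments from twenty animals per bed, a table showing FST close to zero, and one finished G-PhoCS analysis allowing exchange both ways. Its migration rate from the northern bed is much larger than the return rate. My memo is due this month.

The whole recommendation would hang on that asymmetry, and the FST makes me doubt it. Nearly panmictic beds probably preserve little evidence of who supplied whom. Beyond about one migrant per generation, another seed might make the south the source.

I need at least three separately seeded chains. In each, I will take Nm = M × θ / 4 for both directions, using the mutation-scaled migration rate and the receiving bed's mutation-scaled size. A value over about 1 either way puts both in doubt, however narrow the intervals. The memo will list all the chains, without averaging away disagreements.

Even if they agree, I should simulate our sizes, divergence and sampling under one-way and equal exchange, from Nm of 0.01 to 10, and refit each case several times. I can name a source only if those fits recover known directions without inventing asymmetry.

Otherwise I will tell the office that gene flow is high and its direction unresolved. The closure would then have to rest on larval drift modelling and stock surveys.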